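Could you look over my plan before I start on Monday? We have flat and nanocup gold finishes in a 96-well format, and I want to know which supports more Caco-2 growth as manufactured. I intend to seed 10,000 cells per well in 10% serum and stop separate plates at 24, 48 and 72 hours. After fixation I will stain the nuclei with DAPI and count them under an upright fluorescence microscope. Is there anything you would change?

The detail that matters is that you are counting stained nuclei, so the gold serves only as a growth surface. Each attached cell counts whether or not it lies tightly against the metal.

My advice would differ if you were reading the nanocups' plasmonic response. That signal comes from just above the gold and suffers when Caco-2 cells adhere loosely or are few. I would then suggest coating with 100 µg/mL polyethyleneimine, washing, and seeding 20,000 cells. Reports of that benefit are mixed, so you would need to verify it beside uncoated wells.

For your question, keep the bare finishes and the 10,000 cells. A coating could hide the difference you want to measure, and your density leaves room to grow. Seed both finishes from one suspension, and include tissue-culture plastic as a reference. Wash and fix all wells identically, count nuclei in preselected fields, and divide by the imaged area. Express later counts relative to the 24-hour count to help separate growth from initial attachment, then repeat with independent passages.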